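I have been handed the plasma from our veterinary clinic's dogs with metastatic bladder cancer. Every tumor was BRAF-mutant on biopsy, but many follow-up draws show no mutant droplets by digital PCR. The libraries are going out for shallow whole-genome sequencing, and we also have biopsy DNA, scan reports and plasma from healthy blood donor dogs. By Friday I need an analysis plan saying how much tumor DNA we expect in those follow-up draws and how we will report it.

My first impulse is to double the PCR limit of 0.1% and write "under 0.2%." But that limit concerns BRAF alone, and a negative draw could still carry substantial tumor signal elsewhere. I will leave room on the axes for tens of percent.

Nor can I predict what ichorCNA will do when burden really is low. It can stall near 5%, even with 6× coverage and low-purity starting values, or it can fall to zero with tumor DNA present. That knowledge comes from human plasma, so I need to see how it behaves in dogs.

First, I will build canine GC and mappability tracks and a normal panel, keeping some healthy dogs out of it.

Second, and most important, I will measure our floor. I will process those held-out dogs alongside patients whose low burden is supported by independent evidence, such as scans and a low but positive PCR result. Healthy dogs alone might make the background look too clean.

Third, I will split the PCR-positive draws into allele fraction quartiles and correlate the two assays within each, since high values could flatter an overall correlation. If ichorCNA flattens while allele fractions keep falling, I will call values on that plateau unquantifiable. I will not call zeros tumor-free.

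Fourth, I will treat negative draws well above the floor as plausibly real, and compare their gains and losses with the biopsy, neighboring draws and the dog's progress. Another copy number program would reuse the same reads, so its agreement would not settle anything.

Finally, could the wells simply have received no mutant molecules? That probability is about exp(−300 × ng assayed × expected allele fraction), with the human constant being slightly conservative for dogs. For 4 ng and an expected 8%, it is exp(−96). In such a case I would rule out low input and record the cause as unknown.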